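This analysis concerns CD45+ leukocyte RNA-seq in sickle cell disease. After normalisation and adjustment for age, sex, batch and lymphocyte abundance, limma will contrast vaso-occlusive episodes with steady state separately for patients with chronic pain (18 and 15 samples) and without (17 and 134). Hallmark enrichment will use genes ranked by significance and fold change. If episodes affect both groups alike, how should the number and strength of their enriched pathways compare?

The precision of each contrast depends on both of its arms. With similar residual variance, the standard error scales as the square root of 1/n₁ + 1/n₂, giving about 0.35 for the chronic pain group and 0.26 for the other. Despite totals of 33 and 151 samples, the difference is only about 1.36-fold, because both contrasts have few episode samples. An identical biological effect should thus give t statistics roughly a third larger in patients without chronic pain.

One concern is that the smaller group might generate spurious enrichment and appear to respond more broadly. Its fold changes will be noisier, but limma accounts for sample size and moderates unstable variances, so significance is not systematically inflated. Enrichment also depends on where a pathway's genes sit in the ranking, and added noise generally scatters truly responding genes away from the extremes. The expected effect of the smaller sample is therefore a modest loss of enrichment.

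A related concern is coordinated noise. Interferon activity or neutrophil abundance can move whole gene sets together, even after lymphocyte adjustment, and preranked tests that ignore gene correlation can overstate significance. This affects both contrasts, however, and does not disappear with more samples. It could readily produce several discordant pathways, especially overlapping ones, but gives little reason to expect consistently stronger enrichment in the chronic pain group.

If episodes affect both groups alike, the two analyses should show broadly the same leading pathways, in the same directions and with comparable normalised enrichment scores. Any systematic advantage in number or strength should modestly favour patients without chronic pain. A much broader, stronger response in the chronic pain group would not be the expected consequence of its size, and should be tested directly through the episode-by-chronic-pain interaction.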